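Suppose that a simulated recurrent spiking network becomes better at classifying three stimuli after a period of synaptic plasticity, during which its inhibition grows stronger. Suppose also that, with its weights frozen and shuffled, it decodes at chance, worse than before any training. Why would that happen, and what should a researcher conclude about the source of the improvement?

Question 1. Why would the shuffled network do worse than an untrained one?

The collapse does occur in such networks, but its cause is unknown. Two explanations await testing. Shuffling might leave strongly driven neurons with too little inhibition, destabilizing activity. Alternatively, the learned weights might work only while plasticity keeps adjusting them, so that freezing is enough to cause failure. A frozen, unshuffled copy that still performed well would show that this network depends on its arrangement, though it would not confirm the account involving under-inhibited neurons.

Question 2. Does the collapse mean that the improvement required learned connectivity?

No. Breaking one network does not show that others need its wiring to succeed. A random network that has never been trained recovers nearly all the gain when given the trained network's final excitation/inhibition balance. Stronger inhibition is sufficient. This holds for integrate-and-fire simulations classifying three stimuli near ceiling, with inputs that strongly favor plasticity. Harder tasks, sequence memory and other learning rules need their own test.

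Question 3. How should the researcher carry out that test?

Find the inhibitory and excitatory strengths by multiplying each one's mean peak conductance, learned weights included, by its decay time and by the absolute difference between resting and reversal potentials. Their ratio, inhibitory to excitatory, is g. Obtain it before and after training.

Take a fresh random sample from the initial weight distribution, multiply the inhibitory weights by final g/initial g, and switch plasticity off. Drive the initial, trained and matched networks with identical inputs. Give each a newly trained readout and compare held-out accuracy across several seeds.

If the control lags badly, additionally match each connection type's mean strength and the rates, irregularity and synchrony of stimulus-driven firing. Arrangement, weight distribution and ongoing plasticity are all candidates for any remaining difference. If the control recovers most of the gain, state that this part does not require learned connectivity.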